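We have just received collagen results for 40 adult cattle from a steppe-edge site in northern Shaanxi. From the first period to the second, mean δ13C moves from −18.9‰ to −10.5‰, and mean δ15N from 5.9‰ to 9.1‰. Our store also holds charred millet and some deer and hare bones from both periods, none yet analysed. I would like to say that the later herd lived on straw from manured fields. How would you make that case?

Make it from whatever nitrogen rise survives an allowance for wild plants. C4 herbs can be naturally richer in nitrogen-15 than C3 herbs on the same ground, so your raw 3.2‰ may overstate the evidence.

Begin with that natural gap, D, because it will move your answer most. Collect both plant types together at several unmanured spots, take the C4 minus C3 difference within each, and weight species by their likely place in cattle diets. Sample generously, since one species can scatter by a few per mil across a region. Meanwhile, adopt 2.3‰, with 1–5‰ to cover different species.

Next, obtain each herd's C4 fraction, f. If pure C3 and pure C4 diets give collagen values of −21‰ and −7‰, your herds fall at 0.15 and 0.75. Substitute local endpoints if you have them. Where forage nitrogen concentrations differ, use f × N4 / (f × N4 + (1 − f) × N3), with N4 for C4 plants and N3 for C3 plants.

Then calculate D × (f2 − f1). The trophic step is shared by both herds and drops out. Wild feeding predicts 2.3 × 0.60, or about 1.4‰.

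Take this from 3.2‰ and you have 1.8‰ left. That becomes 2.6‰ at the low end of D and only 0.2‰ at the high end. Get an interval by repeatedly drawing D, the diets and the herd means from their plausible distributions.

If the interval includes zero, say that wild forage could account for the change, without ruling out straw. If it stays clearly positive, propose manuring while weighing drier pasture, dung-enriched grazing and physiological effects.

Published evidence for the offset is mixed, and perennial C4 grassland needs its own baseline, so include runs with zero and negative D. Finally, analyse your stored material. Within each wild species, the slope of δ15N on C4 fraction estimates the ancient D, and the millet will show whether the crop itself was enriched.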